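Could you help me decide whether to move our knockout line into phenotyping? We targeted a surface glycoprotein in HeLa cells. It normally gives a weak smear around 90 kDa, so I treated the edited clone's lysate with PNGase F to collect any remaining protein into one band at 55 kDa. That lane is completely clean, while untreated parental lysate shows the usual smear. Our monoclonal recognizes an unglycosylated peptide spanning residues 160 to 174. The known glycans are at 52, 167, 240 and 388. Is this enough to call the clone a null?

Hold off, because parental cells might give an equally clean lane after that digestion. Your epitope contains glycosylated asparagine 167, which PNGase F turns into aspartate. Recognition of the unglycosylated peptide does not show that the antibody accepts this charged version, even if 167 is not a key contact.

Start by digesting parental lysate, since that is the missing control. Run parent and clone side by side, each untreated, EndoH-treated and PNGase F-treated. EndoH retains the asparagine and may preserve detection, although a mature surface protein may hardly shift.

Next, probe a duplicate with a polyclonal serum or an antibody directed far from the glycans. Check loading and transfer with a total-protein stain.

If digested parent shows the 55 kDa band only with the second antibody, your original blank says nothing about the knockout. If your monoclonal detects it well, the assay stands. Either is possible, as there is little evidence on how common this failure is.

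Proceed once a validated antibody finds protein in the parent alone and sequencing confirms disruption of every allele.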